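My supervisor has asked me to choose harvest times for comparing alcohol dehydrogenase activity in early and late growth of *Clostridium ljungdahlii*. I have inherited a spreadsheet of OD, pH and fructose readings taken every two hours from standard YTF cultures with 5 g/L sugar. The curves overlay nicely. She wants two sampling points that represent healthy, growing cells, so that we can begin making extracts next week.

Exponentially growing cultures consume sugar faster and faster, whereas cultures that have run out of a trace metal consume it at a nearly fixed rate. I therefore need the fructose loss per hour for each interval before I pick any times. If it levels out with plenty left, my late sample could consist of starved cells, however neat the replicates. It would be easy to blame the pH column, but YTF normally leaves this organism short of iron.

That matters here because iron also moves products from acetate towards ethanol. My early and late extracts might really compare cells with and without enough iron.

I'll divide a preculture between our current medium and medium containing 5.6 mg/L iron(II) sulfate heptahydrate, giving 20 µM extra iron. I want to see consumption speed up until no fructose remains. The batch should finish in around half the time with over half again as much biomass, which would make the inherited timings useless. Support for those sizes is slim, so I'll choose both harvests from my new curves and use the same iron dose and ingredient lots throughout.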